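Two six-hour spells without serum are enough to reduce mouse B cells' switching to the antibody IgE. The stimulants are still there, but steroid hormones leave with the serum. Switching to another antibody, IgG1, looks normal and gives false reassurance.

Similarly, retinal cells moved into fuel-free buffer show no nitric oxide response to red light, although they respond when given pyruvate. The mechanism is uncertain, but in both assays a convenient omission makes cells look less capable.

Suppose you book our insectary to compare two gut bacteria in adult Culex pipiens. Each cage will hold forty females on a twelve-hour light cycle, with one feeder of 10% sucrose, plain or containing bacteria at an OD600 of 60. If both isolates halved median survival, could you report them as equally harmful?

This design also trims supplies for the assay's sake, which can depress performance independently of what you meant to test. Clean water is the omission, and your sucrose control reassures as falsely as IgG1, because it still has a clean drink. In Aedes, lacking water disproportionately shortens life with a milder Serratia strain, for reasons not established. Your tie could therefore conceal a real difference, although this needs checking in Culex.

We recommend a second feeder of sterile water, renewed daily, for every treatment and control, alongside matched cages without it. Plate about six guts per group at 24 to 48 hours, since water may reduce bacterial intake. If water stress produced the tie, the isolates should separate in the watered cages while gut loads stay similar.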